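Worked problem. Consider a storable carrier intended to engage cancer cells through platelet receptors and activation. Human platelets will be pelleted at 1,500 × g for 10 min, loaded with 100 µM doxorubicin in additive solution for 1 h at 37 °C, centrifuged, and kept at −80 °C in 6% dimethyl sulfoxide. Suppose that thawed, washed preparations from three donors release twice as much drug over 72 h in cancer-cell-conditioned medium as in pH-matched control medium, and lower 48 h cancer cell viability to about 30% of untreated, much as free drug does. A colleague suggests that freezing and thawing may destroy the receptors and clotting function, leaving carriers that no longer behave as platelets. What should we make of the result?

Let's imagine that we call these functional carriers and turn out to be wrong. Which step would have hidden the failure? The viability assay could, because an inert bag leaking doxorubicin for 48 hours could match free drug. The 30% figure shows that active drug survives storage and reaches the cells, but says little about receptors.

So we work back to the freezer. For our colleague to be right, freezing would have to abolish most platelet function. Yet 6% DMSO at −80 °C is an established way of preserving platelets for transfusion. Thawed platelets lose some GPIb and GPVI, aggregate less strongly and are partly activated, but they retain much of their αIIbβ3 and support thrombin generation well. Doxorubicin loading may add some damage, but we should expect partial impairment, well short of destruction.

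Now we ask whether damaged carriers could fake the release result. Simple leakage should be similar in both media, and pH matching removes the main chemical reason for a weak base like doxorubicin to escape faster from one. Proteases or lipases in conditioned medium could contribute, but they would have to double cumulative release to explain it all. We haven't excluded that, although tumour cells are well known to shed platelet-activating and procoagulant material, and a response to it is the more natural explanation.

We should take the result as good evidence that the frozen carriers deliver active doxorubicin and release it preferentially in cancer-conditioned medium, most likely with useful platelet function retained. The colleague's objection does not overturn that reading. Receptor-mediated targeting is a further claim, and to make it we would compare fresh and thawed loaded platelets for receptors and tumour cell binding, and test whether blocking receptors or activation removes the extra release.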